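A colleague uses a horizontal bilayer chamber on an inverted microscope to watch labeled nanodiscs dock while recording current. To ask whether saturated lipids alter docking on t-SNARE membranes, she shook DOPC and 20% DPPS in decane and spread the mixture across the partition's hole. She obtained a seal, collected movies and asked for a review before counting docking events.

**Review:** These movies may show DPPS-poor membranes, because decane cannot dissolve enough DPPS in any chamber geometry. Substituting DOPS would sacrifice the saturation under investigation. She should mix a 30 mM aqueous lipid suspension 5:1 by volume with t-SNARE liposomes and dry it on the hole under vacuum for 60 minutes. She should then rehydrate one side, push buffer through the plug, fill the other side and brush on pure decane. This chamber needs its own validation: calcium should stabilize synaptotagmin-1 pores in identically prepared DOPS membranes, but not in DPPS.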